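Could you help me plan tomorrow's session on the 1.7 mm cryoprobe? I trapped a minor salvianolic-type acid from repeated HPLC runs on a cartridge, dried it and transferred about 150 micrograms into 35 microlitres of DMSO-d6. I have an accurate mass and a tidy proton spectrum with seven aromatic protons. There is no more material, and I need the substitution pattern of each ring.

A DMSO-d6 spectrum of such an acid gives only a lower bound on its C–H protons, since individual aromatic or oxymethine resonances can flatten into the baseline, even on a cryoprobe. Seven may therefore be too few. Mix in D2O, starting with about a microlitre for your tiny volume, then reacquire and recount, including broad newcomers. Should your formula still demand more signals, collect HSQC and HMBC at around 328 K, if the probe permits. Assign the rings last. Precedent is limited, so confirm that every atom is accounted for.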